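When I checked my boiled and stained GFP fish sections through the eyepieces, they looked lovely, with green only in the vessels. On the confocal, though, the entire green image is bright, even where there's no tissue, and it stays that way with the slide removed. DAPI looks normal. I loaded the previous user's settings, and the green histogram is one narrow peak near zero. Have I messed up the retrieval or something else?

Your retrieval is fine, and this is almost certainly the display scaling. A narrow histogram peak near zero means the detector is recording almost nothing, but the software is stretching that tiny range of noise to full brightness. That's why it stays green with the slide removed. You probably inherited either auto contrast or a very low display maximum with the previous user's settings.

Turn off auto scaling for green and reset the display to the full range, which is 0 to 255 for 8 bit, 4095 for 12 bit or 65535 for 16 bit, with gamma at 1. The empty field should turn black immediately. If it doesn't, check that the channel uses a plain green lookup table, since an inverted table makes low values bright and some range indicators paint zero pixels green.

Then put the slide back, find a good vessel through the eyepieces, switch to scanning and focus using DAPI. If the vessels are missing or faint, the acquisition settings need attention too. Check that the 488 laser is on and enabled for that channel, that the dichroic suits it, and that the detector is active and collecting roughly 500 to 550 nm. Start with a pinhole of 1 Airy unit, about 1 to 2% laser power, offset near zero and, for a conventional PMT, a gain of 600 to 700 V. Adjust until the brightest vessels sit just below saturation. The histogram should keep its large peak near zero, which is the dark background, and gain a tail to the right from the vessels.

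If you still get nothing, build a fresh configuration from the software's DAPI and Alexa 488 presets and try a known bright green slide. If that's blank too, ask the facility to check the laser and detector. There's no need to restain, and once it works, save the configuration under your own name for next time.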